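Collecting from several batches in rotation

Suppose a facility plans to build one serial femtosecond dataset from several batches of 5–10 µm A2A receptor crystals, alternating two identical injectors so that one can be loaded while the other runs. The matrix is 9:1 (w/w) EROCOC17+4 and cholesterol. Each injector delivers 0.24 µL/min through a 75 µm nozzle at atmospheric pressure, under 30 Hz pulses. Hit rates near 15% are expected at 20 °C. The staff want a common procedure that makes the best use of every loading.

Both injectors should be held at 4 °C. Leaving them at the growth temperature seems natural, but with these crystals and settings it forfeits nearly half the indexed patterns available in the same beamtime. Alternating injectors shortens reloading pauses without recovering that loss.

1. Grow the crystals at 20 °C. They may need more PEG than they would in monoolein. The 9:1 mixture is workable, although it has not been shown to inject better than alternatives.

2. Allow about 25 µL of sample for a loading. Insulate each injector, let it settle at 4 °C, and retain the planned nozzle, flow and pulse rate. Use room-temperature helium as the sheath gas.

3. Expect uneven flow with the beam on. The cold stream is wider, tends to form lumps and breaks off less often. Its extra thickness likely supplies some of the additional hits, while much of the gain may come from its remaining in the beam. Their relative importance is unsettled. Since lumps may be struck repeatedly, remove consecutive patterns with the same orientation.

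4. Check the background after every exchange. A diffuse band near 4.6 Å shows fluid lipid chains without proving a cubic phase. Sharp lipid rings call for a return to 20 °C.

5. Accept that a smaller proportion of hits will index, and inspect the failures. Several crystals in one shot are a probable but unconfirmed explanation. Where overlapping lattices dominate, try multi-lattice indexing before dilution.

6. Schedule by merged data. Each collected frame yields on average only about a third more reflection measurements, and resolution stays the same, so the allocation should not be halved.

A different nozzle, lipid, crystal or pulse regime would need its own comparison at 20, 4 and 20 °C. For the rotation described here, collect every batch at 4 °C.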